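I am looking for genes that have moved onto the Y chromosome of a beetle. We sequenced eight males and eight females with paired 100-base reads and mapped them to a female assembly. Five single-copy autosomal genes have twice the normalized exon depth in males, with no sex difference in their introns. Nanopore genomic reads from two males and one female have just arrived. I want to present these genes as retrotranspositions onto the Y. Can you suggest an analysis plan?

Use the Nanopore reads to see what lies between the exons of the male-specific copies before naming their origin. A whole gene duplicated onto the Y could have kept its exons while its introns diverged beyond the reach of short-read alignment. That would produce exactly your profile.

Start with a genomic aligner and compare the sexes. If the male excess now spans the introns, and those introns hold far more variants than the exons, you have a complete duplicate.

Next, give the candidate reads, plus clipped and unmapped ones, a separate run through a splice-aware aligner such as GMAP. Male reads with directly adjoining exons support a retrocopy. Standard genomic settings can lose these reads, so equal long-read depth in the sexes does not rule one out.

Take copy number from the short-read exon ratio R: 2R − 2 gives about two extra copies. Confirm each structure in both males. Nobody can give you a dependable error rate from the few known examples, so assess all five genes individually, and list unresolved ones as having male-amplified exons.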